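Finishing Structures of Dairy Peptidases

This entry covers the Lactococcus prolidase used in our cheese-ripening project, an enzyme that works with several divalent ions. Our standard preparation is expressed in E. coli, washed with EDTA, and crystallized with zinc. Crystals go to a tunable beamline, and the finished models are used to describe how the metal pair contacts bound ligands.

1. Identify the metal before final refinement, because host manganese can survive EDTA and mimic zinc, even giving anomalous peaks near 1 Å.
2. Back-soak to remove free metal, then record fluorescence to distinguish manganese (5.90 keV) from zinc (8.64 keV).
3. Measure one crystal at 0.98 and 1.305 Å, keeping Friedel mates apart, because these wavelengths bracket zinc's edge.
4. Compare anomalous maps at equal resolution. At 1.305 Å, zinc peaks drop roughly fivefold, whereas manganese peaks rise by about 60%.
5. Model the element both measurements support, since neighboring metals also give rising peaks.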